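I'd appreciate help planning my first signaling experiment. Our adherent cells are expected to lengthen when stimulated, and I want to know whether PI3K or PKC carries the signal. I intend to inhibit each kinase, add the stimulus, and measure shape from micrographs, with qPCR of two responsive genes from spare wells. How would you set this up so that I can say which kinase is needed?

Above all, use two chemically unrelated inhibitors per kinase from the start. With one, the answer can depend on the drug chosen. In mature IDG-SW3 cells, parathyroid hormone-induced elongation is blocked by LY294002 but not wortmannin, and by Go6983 but not the PKC-zeta pseudosubstrate.

1. List every candidate drug's off-targets at your working concentration. Look for overlap, since two drugs could block the response through the same unintended protein.

2. Choose the pairs. For PI3K, you can titrate LY294002 up to 25 µM beside wortmannin up to 1 µM, replenishing wortmannin because it can decay. For PKC, choose two compounds covering the same isoforms. Include vehicle, stimulus-only and drug-only wells.

3. Verify suppression early and late, using phospho-Akt for PI3K and substrate phosphorylation for PKC. If activity persists or returns, repair the dosing before going further.

4. Score shape and transcripts separately, because one can be blocked without the other. In IDG-SW3 cells, calcium channel blockers prevent elongation while the hormone still lowers Dmp1 and Sost.

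5. If your lists point to L-type calcium channels, a possible but unproven shared target of LY294002 and Go6983, try 250 µM nifedipine and 100 µM diltiazem in separate wells. Before attributing a kinase inhibitor's effect to the channel, test whether that inhibitor reduces calcium entry and whether channel knockdown prevents lengthening. Even two positive answers leave room for the kinase to act upstream of the channel.

6. Decide for each kinase, using only doses that suppressed it throughout. If neither drug blocks lengthening, drop that kinase. If just one does, investigate that drug's off-targets. If both do, report the kinase as required and build your follow-up on it.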